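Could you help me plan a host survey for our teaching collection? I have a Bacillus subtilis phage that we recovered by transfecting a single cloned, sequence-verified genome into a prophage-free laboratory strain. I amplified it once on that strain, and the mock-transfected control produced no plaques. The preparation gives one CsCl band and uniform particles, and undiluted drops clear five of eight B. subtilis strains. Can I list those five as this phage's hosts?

You can, once you have shown that it reproduces on them. Make tenfold dilutions and plate them on all eight strains alongside the propagation strain, using three independent cultures of each and a buffer control. Count plates with well-separated plaques. Efficiency of plating is the titer on a test strain divided by the titer on the propagation strain. Where only concentrated drops clear, look for a rise in titer in liquid culture before calling that strain a host, since cells can die without releasing progeny.

With an environmental isolate, I would first ask how many phages were in the tube. Different phages of the same appearance can accompany each other through plaque picking and CsCl, so such a stock needs de novo assembly, and specific PCR if several genomes turn up, before its hosts are assigned to one phage.

Yours began as one verified clone in a host without prophages, so there was no companion to carry through. Go ahead with the plating and enter the confirmed hosts under this phage's name.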